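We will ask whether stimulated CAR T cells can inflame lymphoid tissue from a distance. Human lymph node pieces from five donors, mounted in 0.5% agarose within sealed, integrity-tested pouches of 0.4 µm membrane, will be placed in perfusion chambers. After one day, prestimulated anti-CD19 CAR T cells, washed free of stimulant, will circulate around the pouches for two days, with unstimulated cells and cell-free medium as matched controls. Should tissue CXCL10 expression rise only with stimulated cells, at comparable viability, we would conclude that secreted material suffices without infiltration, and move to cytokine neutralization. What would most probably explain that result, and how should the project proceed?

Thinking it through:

The first thing to settle is whether cells could get inside. A T cell is about 7 to 10 µm across, and its nucleus stalls migration through rigid pores much below 2 µm. A 0.4 µm pore offers only a twenty-fifth of that area. Thin protrusions might enter, but with sealed, tested pouches and agarose around the tissue, neither infiltration nor meaningful contact is likely.

Could soluble protein arrive in time? Dilute agarose barely hinders cytokines, which diffuse at roughly 100 square micrometers per second and so cover a millimeter in a few hours. Movement through tissue is slower, but two days leaves ample time for entry and transcription.

Supply could be limiting, since the cells cannot reach CD19 inside the pouch and their secretion will wane. Still, a million recently activated T cells can release nanograms of interferon gamma, and fractions of a nanogram per milliliter can induce CXCL10. That is attainable in a circuit of tens of milliliters, and excessive dilution would produce a negative result rather than your proposed positive one.

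Washing makes stimulant carryover a small concern. Cutting injury and perfusion stress are shared by the controls, and comparable viability argues against differential tissue death. Donor mismatch has little opportunity to matter without contact. Because you are measuring expression in the tissue, CXCL10 protein drifting in from outside would not explain it either. Small vesicles could cross, but they fall within your wording of secreted material.

I am fairly confident that your interpretation would be right, with interferon gamma acting on resident stromal and myeloid cells as the likeliest cause, perhaps helped by TNF. Secreted material would suffice for this inflammatory response without infiltration. Go ahead with neutralization as planned, starting with interferon gamma against an isotype control in pieces from the same donors.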